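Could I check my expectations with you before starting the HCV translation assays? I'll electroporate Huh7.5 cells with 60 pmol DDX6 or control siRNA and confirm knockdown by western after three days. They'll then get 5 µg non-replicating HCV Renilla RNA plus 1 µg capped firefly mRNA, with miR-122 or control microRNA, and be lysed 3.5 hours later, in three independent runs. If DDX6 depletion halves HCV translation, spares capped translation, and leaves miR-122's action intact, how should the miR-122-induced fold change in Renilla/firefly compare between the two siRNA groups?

Your Renilla signal reflects the enzyme accumulated over 3.5 hours, so it depends on how much RNA entered, how long it survived and how efficiently it was translated. Firefly corrects for delivery and general translation, and replication is excluded by your construct.

The main thing firefly cannot correct is decay specific to the HCV RNA. That deserves thought because miR-122 protects the viral 5′ end and DDX6 participates in RNA turnover. However, if miR-122 acts partly through stabilization, that contribution appears in both siRNA groups. Likewise, a DDX6 effect on survival that is equal with and without miR-122 cancels from the fold change. To alter your comparison, depletion would have to change the degree of protection that miR-122 gives, which would depart from your premise that its action is intact. Decay therefore limits whether you can call the effects purely translational, but it doesn't change the prediction.

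Huh7.5 cells also contain endogenous miR-122, so your control microRNA condition is already partly stimulated. This may make the response to added miR-122 modest, but it should do so in both groups. It would only undermine the comparison if there were almost no stimulation in the control siRNA cells, since an intact response and a lost one would then look alike. If miR-122 really needed DDX6, you would see clear stimulation in control cells shrinking towards one after knockdown.

Under your assumptions, the fold change should be about the same in both groups. For illustration, if miR-122 raises Renilla/firefly from 1 to 2 with control siRNA, it should raise it from 0.5 to 1 after DDX6 depletion. The absolute increase halves, but the stimulation remains twofold. Calculate each fold change against the control microRNA within the same siRNA group, and expect the ratio of those fold changes to be near one.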